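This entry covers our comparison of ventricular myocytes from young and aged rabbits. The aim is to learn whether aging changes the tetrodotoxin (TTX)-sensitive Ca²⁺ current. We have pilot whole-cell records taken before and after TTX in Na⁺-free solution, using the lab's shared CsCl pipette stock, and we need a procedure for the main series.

1. Replace the shared stock with 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA. Cs⁺ escapes through Na⁺ channels, producing a TTX-sensitive outward current that can cancel the Ca²⁺ signal. NMDG⁺ is impermeant.
2. Titrate to pH 7.3 with HCl, expecting nearly equimolar acid. Correct overshoot with Tris base, because CsOH, KOH and NaOH reintroduce permeant ions. Set osmolality slightly below the bath's to limit swelling.
3. Bathe both age groups in 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4 with HCl), so that Ca²⁺ carries the current.
4. From −100 mV, apply steps between −90 and −25 mV at 5 mV intervals. This range limits L-type overlap.
5. Subtract records in at least 10 µM TTX, divide by capacitance to allow for cell size, and compare full curves.
6. Examine cells individually, because averages hide opposing currents. If a difference current is outward, dialyze longer and check stability.
7. Confirm that the current resists 100 µM Ni²⁺ and 1 µM verapamil but disappears on holding at −50 mV. This procedure rests on limited mouse data and needs checking in rabbit.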